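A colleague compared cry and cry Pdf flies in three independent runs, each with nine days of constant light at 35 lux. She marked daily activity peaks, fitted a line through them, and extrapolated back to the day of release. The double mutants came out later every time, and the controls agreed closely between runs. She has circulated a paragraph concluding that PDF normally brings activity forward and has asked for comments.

The main weakness is that all three runs used the same illumination. In cry Pdf flies, an apparent delay under dim light can turn into an advance under bright light. Neither replication nor tight controls would expose this, because cry flies keep nearly the same phase across that range.

She should compare the genotypes at approximately 30, 300 and 1,000 lux, with about 30 flies per group and matched entrainment and temperature, and then replicate that series. She should also replace the regression with individual cosine peaks from day two. After four or five cycles, many of her marked mutant peaks are probably noise.

The quantity to report at each level is ((mutant − control + 12) mod 24) − 12, using circular means, with a bootstrap over flies to test for change between levels. Period and percent rhythmic belong beside it.

If the lag survives reanalysis, her present paragraph can read, "Double mutants peaked later at 35 lux, although brighter light may abolish or reverse this difference."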